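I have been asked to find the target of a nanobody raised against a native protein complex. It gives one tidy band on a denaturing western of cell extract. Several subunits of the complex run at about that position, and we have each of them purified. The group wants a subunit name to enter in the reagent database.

The band gives me a position, and several polypeptides share it. Partners that overlap there may reassociate as SDS leaves the membrane, creating an epitope that neither has alone. If I load only individual subunits, I could get blank lanes with the right proteins in hand.

So my first gel needs natural partners loaded together, alongside the singles and the extract. I'll use assembled complexes or equimolar mixtures, holding each protein's amount constant across lanes. I'll retain the original running and transfer conditions, because sharper separation could pull partners apart. Ponceau will check transfer, and a strip without nanobody will check the detection reagents.

If a lone subunit reacts, it suffices for binding. If only a pair reacts, I'll confirm that in two ways. For an overlay, I'll blot each member separately, incubate strips with its soluble partner or buffer, wash and probe, expecting signal only with the partner. For an ELISA, I'll compare singles with the assembled complex.

The evidence for this behavior comes from one nanobody, so I can't predict its likelihood. A few extra lanes will test mine.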